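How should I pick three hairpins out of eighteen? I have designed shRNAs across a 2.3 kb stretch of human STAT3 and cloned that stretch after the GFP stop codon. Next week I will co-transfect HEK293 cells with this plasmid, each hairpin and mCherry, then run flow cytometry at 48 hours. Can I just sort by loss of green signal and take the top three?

Rebuild the reporter first. An insert that long can understate knockdown, and sites far from the GFP junction tend to look weaker, so your sorted list could partly reflect position.

Divide the STAT3 sequence into pieces of about 400–650 bp. Clone each separately, in the sense orientation, directly after GFP's stop codon in the same backbone. Keep sites near GFP with a few dozen flanking bases, and let neighbouring pieces share a site where possible.

Test each hairpin on its own piece, giving every reporter empty-vector and non-targeting controls. For each colour, multiply percent positive by the geometric mean fluorescence of those cells. Percent knockdown is 100 × [1 − (G/G₀)/(R/R₀)], where G and R are the green and red products and G₀ and R₀ are that reporter's empty-vector values. Look for more than about 75% with R/R₀ near one.

The size range rests on limited evidence, so compare shared sites between pieces and retest disagreements closer to GFP. Then confirm your three against endogenous STAT3.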